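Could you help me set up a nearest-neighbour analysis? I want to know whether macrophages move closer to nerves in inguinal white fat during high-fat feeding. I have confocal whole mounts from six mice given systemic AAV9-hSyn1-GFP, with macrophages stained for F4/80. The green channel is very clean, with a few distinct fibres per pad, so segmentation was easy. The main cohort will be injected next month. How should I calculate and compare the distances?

Switch the main cohort to AAV9-EF1α-GFP before calculating any distances. In this tissue, systemic hSyn1 can skip axons positive for tyrosine hydroxylase (TH) or CGRP despite their synapsin, so a macrophage touching an invisible fibre would score as distant. A GFP antibody will not fix that. EF1α covers both types with less cellular background than CAG, and you can build the nerve mask from counterstained segments. Other groups report mixed outcomes, so first stain spare tissue for TH and CGRP to see how much your present mask omits, then validate the replacement likewise.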